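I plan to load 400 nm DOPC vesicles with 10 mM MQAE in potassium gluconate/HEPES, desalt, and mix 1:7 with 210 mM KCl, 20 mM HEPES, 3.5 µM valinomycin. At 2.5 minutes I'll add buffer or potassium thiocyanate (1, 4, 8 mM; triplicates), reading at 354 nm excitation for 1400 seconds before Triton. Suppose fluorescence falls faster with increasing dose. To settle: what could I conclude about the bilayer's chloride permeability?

Nothing about chloride permeability follows from this result alone. Thiocyanate itself strongly quenches MQAE and crosses bilayers much faster than chloride. With valinomycin letting potassium follow, millimolar thiocyanate will enter and give a faster, dose-dependent fall even if chloride flux is unchanged.

Residual chloroform from making the lipid film could not explain the trend, because drying leaves little and all doses share the same vesicles.

Repeat the series with equiosmolar potassium gluconate replacing KCl, and calibrate quenching by each anion. Compare F0/F, where their contributions are approximately additive. Only quenching beyond the thiocyanate-only and chloride-only contributions would suggest increased chloride entry, best confirmed by chloride-36 uptake.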